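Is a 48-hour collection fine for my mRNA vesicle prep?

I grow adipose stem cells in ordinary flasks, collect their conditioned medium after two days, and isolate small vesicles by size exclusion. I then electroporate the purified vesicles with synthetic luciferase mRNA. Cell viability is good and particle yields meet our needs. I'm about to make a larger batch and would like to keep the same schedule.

Yes, keep it. Harvest timing becomes critical when the producer cells undergo plasmid nanoelectroporation and package the transcript themselves. Their vesicle mRNA can peak within about eight hours, then fall while particles keep coming, so long collections dilute it.

You add the mRNA after purification, and your cells are never pulsed. There is consequently no early burst of cellular loading to catch. Collect at 48 hours while viability remains good, load as before, and run the usual checks for RNase-protected cargo and luciferase production in recipient cells.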